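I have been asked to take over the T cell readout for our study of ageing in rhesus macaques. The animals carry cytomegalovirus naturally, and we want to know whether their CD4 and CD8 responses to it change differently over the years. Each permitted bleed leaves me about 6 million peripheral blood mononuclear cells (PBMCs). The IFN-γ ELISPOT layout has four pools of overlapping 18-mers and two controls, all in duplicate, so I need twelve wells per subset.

The natural first move is to halve each sample, deplete CD4 cells from one half and CD8 cells from the other, and bin the beads. At 500,000 starting PBMCs per well, that leaves me only six wells per subset.

But those discarded CD8 cells should be usable. Human CD8 cells still on their beads give about as many spots as CD4-depleted PBMCs without added presenting cells, probably by presenting peptide to each other. So I will put the whole sample through one anti-CD8 separation, resuspend the bound and unbound fractions in 1.2 ml each, and plate 100 µl per well. That makes twelve wells apiece.

The bound CD8 cells get 3.3 µg/ml of each peptide, since 18-mer responses can vanish at low doses. The unbound fraction is my CD4 assay and gets 0.33 µg/ml. Capturing CD4 cells, or giving them the high dose, could lose about two thirds of their spots.

The evidence is thin and comes from humans. With macaque-reactive beads, I will first compare bound CD8 cells against CD4-depleted PBMCs from equal starting numbers in known responders, and titrate both fractions.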